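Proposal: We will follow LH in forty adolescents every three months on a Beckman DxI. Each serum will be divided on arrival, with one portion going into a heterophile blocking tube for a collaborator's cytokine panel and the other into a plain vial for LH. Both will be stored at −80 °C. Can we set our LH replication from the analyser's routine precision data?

Review: Blocking tubes and this analyser in one protocol made me pause, since an additive that an assay's reagents can bind may generate errors of its own. Treated sera sometimes read 2- to 40-fold high for Beckman LH, probably because the blocker's mouse antibodies interact with the anti-mouse particles. No precision estimate would cover that.

However, the blocker has to be in the serum being measured, and you take the LH portion off before any treatment. Routine precision data therefore apply. Use the between-run CV at your expected concentrations, measure each sample once with the usual controls, and treat differences beyond about 2.8 times that CV as exceeding analytical noise.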